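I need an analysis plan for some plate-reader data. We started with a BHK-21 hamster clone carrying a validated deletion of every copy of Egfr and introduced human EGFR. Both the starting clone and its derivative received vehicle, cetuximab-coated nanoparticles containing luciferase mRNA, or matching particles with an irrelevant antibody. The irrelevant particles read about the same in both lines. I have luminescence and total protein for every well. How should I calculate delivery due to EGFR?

The usual approach is to subtract the parental signal, and its weakness is that parental cells may have their own receptor that the antibody recognizes. In ordinary hamster kidney cells, cetuximab-targeted particles may enter through hamster EGFR, even though cetuximab misses the mouse protein. One would then block both lines with free antibody to establish background. Your starting clone has no Egfr gene, however, so that route is absent. Parental subtraction is appropriate here.

1. Divide each well's luminescence by its total protein, after checking that the readings lie within the linear range of both assays.
2. Average the technical replicates for each treatment within each experiment.
3. Subtract each line's vehicle value from its particle values. Call the corrected targeted-particle signal E in the human EGFR line and P in the starting clone.
4. Calculate EGFR-dependent delivery as E − P and the dependent fraction as (E − P)/E.
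5. If you want fold selectivity, calculate E/P. Should P be too close to the blank to quantify, use the assay's quantification limit as the denominator and report a lower bound.
6. Do this separately for each independent experiment, then report the mean and variation across experiments. Wells from one plate do not count as independent repeats.

This calculation also assumes that the two lines have similar nonspecific uptake, which can change when cells are selected or cloned. Your irrelevant-antibody particles address that point, since they behave alike in both lines. Show those values beside the targeted-particle values so readers can see the basis for the comparison.

State the starting clone's genotype in the figure legend, because it is what justifies calling these cells EGFR-negative. You can then describe P as EGFR-independent background and E − P as delivery through human EGFR. The data you already have are enough, and you do not need another experiment to answer this question.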